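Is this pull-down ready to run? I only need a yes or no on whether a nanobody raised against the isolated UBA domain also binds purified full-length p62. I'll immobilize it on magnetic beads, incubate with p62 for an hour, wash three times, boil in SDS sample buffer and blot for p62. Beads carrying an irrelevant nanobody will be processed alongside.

Most people would ask about p62 sticking to the beads, but your irrelevant nanobody covers that.

A subtler issue is that you are adding a binder to a polymer, whose assembly may change even if the epitope lies far from the subunit contacts. For unknown reasons, a UBA nanobody can break up p62 oligomers despite an intact PB1 domain, so that the protein elutes late from a sizing column, near a PB1 mutant. Yours might do so too.

That misleads only when the answer depends on particle size or clustering. You are asking whether binding occurs at all. Beads retain bound p62 in large pieces or small, and SDS turns both into the same band. Run it as written, and take a p62 band clearly above the control as a yes.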